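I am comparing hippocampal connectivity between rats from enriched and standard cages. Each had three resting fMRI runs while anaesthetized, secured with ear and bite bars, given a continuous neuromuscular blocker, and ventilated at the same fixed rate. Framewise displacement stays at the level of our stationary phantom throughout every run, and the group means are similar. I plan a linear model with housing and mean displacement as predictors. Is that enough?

Yes, go ahead with that model. An average becomes an inadequate account of motion when subjects can move in different ways, such as steady fidgeting in one group and rare jerks in the other. Those patterns can affect connectivity differently despite equal means. Your rats are paralysed and mechanically fixed, and their traces never rise above measurement noise. There are no movement styles for housing to influence, so extra covariates describing the traces would spend degrees of freedom on noise.

Calculate the hippocampal correlations for each run, apply the Fisher z transform, and average within each rat. Fit housing and mean displacement as planned, adding cage as a random effect if animals shared cages. Correct for the number of connections tested, and report the housing effects with confidence intervals.

In your methods, describe the restraint, blockade and ventilation, and give the phantom comparison so that readers can see why head movement is negligible. Include the usual physiological monitoring records, as you would for any experiment under anaesthesia.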